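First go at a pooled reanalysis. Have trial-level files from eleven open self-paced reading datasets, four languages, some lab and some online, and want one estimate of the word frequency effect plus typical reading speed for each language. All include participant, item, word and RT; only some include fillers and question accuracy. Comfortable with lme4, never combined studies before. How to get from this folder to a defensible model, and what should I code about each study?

Fit the same model to each dataset, then pool the frequency slopes by random-effects meta-analysis.

1. Code language, lab or online, software, display method, population, materials, words per sentence, question rate and prior trimming.
2. Make participant and item IDs unique across studies, checking for reuse.
3. Apply common exclusions, say RTs outside 100 to 3,000 ms. Reserve fillers and accuracy exclusions for sensitivity checks.
4. Add Zipf frequencies from comparable corpora, such as SUBTLEX.
5. Model log RT on frequency, word length, position and the previous word's frequency and length, with participant, item and word intercepts and participant frequency slopes.
6. Pool in metafor using REML and Knapp-Hartung intervals, then leave out each study in turn.

For speed, report back-transformed milliseconds per word by language, noting where language is confounded with study or setting. Plot study speeds against sentence length too: in moving-window displays, longer sentences can be read faster per word throughout, which could mimic a language difference.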